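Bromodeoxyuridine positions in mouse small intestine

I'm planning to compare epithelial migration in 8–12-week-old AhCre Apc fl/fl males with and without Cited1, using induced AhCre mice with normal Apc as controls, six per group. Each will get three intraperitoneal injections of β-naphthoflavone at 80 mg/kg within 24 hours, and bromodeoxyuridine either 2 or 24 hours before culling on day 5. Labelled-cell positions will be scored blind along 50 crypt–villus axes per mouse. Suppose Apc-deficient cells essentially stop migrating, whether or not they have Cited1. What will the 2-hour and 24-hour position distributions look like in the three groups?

Labelled cells should move up in controls and stay roughly in place in both Apc-deficient groups. Patchy recombination could blur this, because cells retaining Apc would keep migrating and form a leading tail at 24 hours. However, this AhCre regimen normally recombines nearly all of the proliferating small-intestinal epithelium, and both mutant groups share it. Occasional escaping crypts would barely move distributions drawn from 50 axes per mouse, so the expectation holds.

At 2 hours, control labelling will be concentrated in the crypt, roughly at positions 4–20 from the base. Both Apc-deficient groups will already show a broader distribution reaching higher positions, because cells enter S phase throughout their enlarged crypt-like zones.

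At 24 hours, the control distribution will have shifted clearly upwards into the upper crypt and lower villus. Each Apc-deficient group will have more labelled cells through division, with perhaps slight spreading, but its distribution will largely overlap its own 2-hour curve. Even if Cited1 loss changes the zone's height, neither mutant group will show the control's upward shift.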